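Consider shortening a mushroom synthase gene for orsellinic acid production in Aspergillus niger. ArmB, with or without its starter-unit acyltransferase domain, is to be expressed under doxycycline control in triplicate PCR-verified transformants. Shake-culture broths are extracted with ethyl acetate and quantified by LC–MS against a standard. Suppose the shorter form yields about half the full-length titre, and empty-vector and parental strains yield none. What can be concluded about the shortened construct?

The LC–MS signal reports ions of a given mass at a given retention time, so the first question is whether anything besides ArmB-derived orsellinic acid could produce it. Aspergillus niger makes many aromatic metabolites, and isomeric acids could share the deprotonated ion at m/z 167. However, an interferent would have to co-elute with the standard, reach half the full-length signal and be absent from both controls. That is unlikely. Extraction losses and ion suppression should be similar across such closely related broths, and would hardly conceal that much product in the controls alone.

If the shortened protein were inactive, its cultures should resemble the empty-vector cultures and yield nothing. They instead contain substantial product. A host acyltransferase might conceivably help load the acetyl starter, or the remaining domains might load it themselves. Either way, the shortened synthase must still extend and cyclize the chain. This possibility limits claims about the loading mechanism, but leaves the conclusion about production intact.

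The twofold difference deserves a narrower reading. Titre reflects enzyme abundance, folding, biomass and time as well as catalytic rate. PCR verification does not establish equal expression, and differences in integration or protein stability could readily account for a factor of two. They could not make an inactive enzyme produce orsellinic acid.

The shortened construct therefore encodes a functional orsellinic acid synthase, and ArmB's starter-unit acyltransferase domain is dispensable for production in A. niger under these conditions. It gives about half the full-length titre, so the deletion offers no yield advantage here. Whether each enzyme molecule is less active would require protein-normalized measurements or assays with purified enzyme.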